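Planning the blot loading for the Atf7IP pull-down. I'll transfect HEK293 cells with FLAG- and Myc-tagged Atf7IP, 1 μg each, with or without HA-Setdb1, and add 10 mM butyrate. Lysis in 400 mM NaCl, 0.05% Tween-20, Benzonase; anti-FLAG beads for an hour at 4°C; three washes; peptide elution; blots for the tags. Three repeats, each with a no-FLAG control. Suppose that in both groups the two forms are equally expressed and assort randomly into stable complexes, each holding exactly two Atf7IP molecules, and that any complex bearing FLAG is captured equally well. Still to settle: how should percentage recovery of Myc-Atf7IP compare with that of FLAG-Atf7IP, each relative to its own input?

The comparison follows from counting the complexes. With equal expression and random pairing, one quarter contain two FLAG molecules, one half contain one of each tag, and one quarter contain two Myc molecules. Every FLAG molecule is in a complex that can be captured, whereas only half the Myc molecules have a FLAG partner. If the beads recover a fraction of the FLAG-bearing complexes, they recover that fraction of the FLAG input and half that fraction of the Myc input.

Endogenous Setdb1 could hold the two Atf7IP molecules together while remaining invisible on the tag blots. That would matter for a claim that self-association is independent of Setdb1, and it would have to be abundant enough to serve much of the overexpressed protein. It cannot change this calculation, however, because the complexes are taken to contain exactly two Atf7IP molecules in both groups, whatever joins them.

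Peptide elution could also release complexes with two FLAG tags less readily than those with one, raising the apparent Myc share. Moving the ratio from 0.5 to 0.67 would require the doubly tagged complexes to elute only half as well. Ample competing peptide should keep the bias smaller than that, and boiling the eluted beads would reveal any substantial remainder.

Percentage recovery of Myc-Atf7IP should therefore be about half that of FLAG-Atf7IP, both with and without HA-Setdb1, with Myc near background in the no-FLAG control. For example, 40% FLAG recovery would accompany about 20% Myc recovery. Differences in antibody sensitivity cancel because each tag is compared with its own input. For loading, about twice as much eluate on the Myc blot will give the same eluate-to-input band ratio as on the FLAG blot, provided that the calculation corrects for the volumes loaded. A short input dilution series will keep both readings within the linear range.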